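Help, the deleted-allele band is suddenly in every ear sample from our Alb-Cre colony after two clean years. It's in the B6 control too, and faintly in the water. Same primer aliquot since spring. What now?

That's almost certainly PCR product carryover, since neither B6 DNA nor water can carry the deleted allele. Hold any decisions based on these runs.

1. Replace the primer aliquot, water, master mix and lysis reagents. A stronger band in B6 than in water makes the extraction step suspect too.
2. Clean the bench, racks, pipette exteriors and ear punch with 10% bleach, then rinse. Ethanol won't destroy DNA.
3. Using filter tips away from the gel area, run water, a lysis blank, freshly extracted B6 and, added last, knockout liver DNA.
4. If the negatives are clean, retest the mice, taking fresh biopsies from any still positive. Otherwise, order new primers and borrow clean pipettes.

From then on, freeze small aliquots and never open finished reactions at the setup bench.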